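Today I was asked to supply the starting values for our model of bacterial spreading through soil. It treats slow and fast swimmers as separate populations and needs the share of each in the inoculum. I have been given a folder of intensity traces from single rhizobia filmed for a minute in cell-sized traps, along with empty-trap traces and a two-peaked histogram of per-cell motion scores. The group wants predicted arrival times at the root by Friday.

I should count only cells that stay slow before setting that input. Trapped swimmers can alternate between active and quiet spells, so the histogram could fill my model with false stragglers. I'll compute SD(5-second sliding window)/SD(empty trap), threshold between the pooled modes, and find each cell's fraction of low windows. Above 0.9 is my provisional definition of persistently slow. Average time spent slow gets its own column. If the count keeps falling as I include more footage, it is only an upper bound. Arrival times will also need speeds from unconfined tracking.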